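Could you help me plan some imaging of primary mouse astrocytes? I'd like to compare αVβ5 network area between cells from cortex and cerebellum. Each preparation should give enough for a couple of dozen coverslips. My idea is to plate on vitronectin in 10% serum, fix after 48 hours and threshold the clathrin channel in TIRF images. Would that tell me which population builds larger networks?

Vitronectin with a clathrin threshold is the familiar route, but it risks fixing before networks exist and overlooking most of any that do. C2C12 myoblasts in serum have them within three days on fibrillar collagen I and by about ten on vitronectin, with some four-fifths of the area lacking clathrin. Primary astrocytes make networks too, but those timings aren't a matched comparison and may not transfer, so establish yours first.

Blend cold rat-tail collagen I with 10× DMEM and 10× reconstitution buffer at 8:1:1, near pH 7.4. After 3 minutes at 9,000 g and 4 °C, smear it very thinly onto chilled glass. Hold for 5 minutes on ice, set for 30 at 37 °C in 5% CO₂, and keep it wet.

Split each preparation, without β5 overexpression, at equal density between collagen and 5 µg/mL vitronectin. At 24, 48 and 72 hours, score the share of cells with interconnected structures that contain αV and stonin1 and lack vinculin.

Choose one coating and time at which networks are well established, compare the regions using αV and stonin1 outlines, and report clathrin coverage as its own number.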